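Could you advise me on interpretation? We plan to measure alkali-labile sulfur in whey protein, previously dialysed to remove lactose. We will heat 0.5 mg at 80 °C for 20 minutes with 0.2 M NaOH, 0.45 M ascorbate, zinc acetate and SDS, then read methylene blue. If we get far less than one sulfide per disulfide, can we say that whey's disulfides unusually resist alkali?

Most people would worry about milk sugar browning in hot alkali, but your dialysis takes care of that.

I would look instead at your reliance on a single, very high dose of a supporting chemical. Something present in overwhelming numbers need only interfere slightly to hold a reaction back. Enzymes that assemble iron-sulfur clusters look sluggish in the ammonium acetate used for mass spectrometry, possibly because acetate competes for their iron, and they do better in formate.

Your counterpart to acetate is ascorbate. At your concentration and temperature it takes away much of albumin's yield, by an unidentified mechanism. I can't promise that whey responds likewise, but if it does, you would be reporting an effect of your reagent as resistance in the protein. A low number would therefore not support your claim.

Alkali releases sulfide with no reductant present, so make the measurement without ascorbate and heat for longer. Use about 0.2 M trisodium phosphate, which is less erratic than NaOH, plus 0.12 M SDS and 40 mM zinc. Sample at 30, 45 and 90 minutes at 95 °C to locate the plateau, and include an albumin spike. To learn whether whey suffers the suppression, also run your NaOH mixture with and without ascorbate at equal pH and salt strength.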